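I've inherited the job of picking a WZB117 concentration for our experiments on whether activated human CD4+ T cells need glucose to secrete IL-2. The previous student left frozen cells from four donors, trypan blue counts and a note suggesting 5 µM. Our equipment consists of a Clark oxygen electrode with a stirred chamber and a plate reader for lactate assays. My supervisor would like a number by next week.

Dye exclusion won't tell me whether 5 µM is selective. In these cells, respiration can start slipping at 1 µM while some glycolysis persists until roughly 100 µM, whichever instrument is watching. Not every lab sees this, so I need my own paired curves.

I'll suspend cells with glutamine but no glucose and record a baseline oxygen slope. Separate runs will get vehicle or 1, 5, 12.5, 25, 50 or 100 µM for 25 minutes, without letting oxygen run low. Slower consumption here can't be blamed on blocked glucose entry. Retained respiration is my final slope over baseline, divided by that ratio for vehicle.

Next I'll add 1 g/L glucose and measure lactate accumulation over equal intervals, then confirm that 4.5 g/L 2-deoxyglucose stops it. Inhibition is 1 − (lactate gain with drug/gain with vehicle).

I need strong inhibition with respiration and viability inside the vehicle range across donors, including under our IL-2 culture conditions. I should warn my supervisor that there may be no such number, and that we would then substitute galactose for glucose.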